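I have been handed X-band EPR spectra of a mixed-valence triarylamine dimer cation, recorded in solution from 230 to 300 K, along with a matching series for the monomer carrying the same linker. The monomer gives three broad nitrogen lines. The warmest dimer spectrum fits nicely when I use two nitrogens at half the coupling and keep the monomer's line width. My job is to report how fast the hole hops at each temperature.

Most people would give two sites the monomer's nitrogen coupling and apparent width, then vary the rate k. But that width hides proton couplings, which hopping averages, narrowing their contribution by up to √2. Freezing it would probably inflate k or spoil the fits. My nice fit proves neither negligible protons nor fast exchange, because proton narrowing can cancel the broadening from finite hopping.

So I need frozen-solution ¹H ENDOR of both compounds. If the spectra match, I can transfer the monomer's couplings, trusting DFT values only once they reproduce the ENDOR. The largest isotropic proton couplings then join nitrogen in the exchange model, each nucleus coupling only while its site holds the spin.

Next I must refit the monomer's residual width at every temperature, using that model with negligible exchange, or I will count protons twice. With those widths fixed, I will fit only k, taking uncertainty from a 5% rise in root-mean-square deviation.

The cancellation is a theoretical inference, so I will also fit without protons to measure my own bias.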